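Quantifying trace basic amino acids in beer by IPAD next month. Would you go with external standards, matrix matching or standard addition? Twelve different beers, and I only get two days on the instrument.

I would use external standards with an internal standard, and check each beer with a single spike. Full standard addition on twelve beers will not fit comfortably, and matrix matching is weak because beers differ and none is a true blank. Keep standard addition for the few that fail.

With an AminoPac gradient of about 75 minutes, two days gives you roughly 38 injections, provided you run overnight. Twelve beers and twelve spikes take 24, five standards and two blanks bring that to 31, and four drift checks leave about three spare. Prepare everything beforehand and ask whether the system can equilibrate the previous evening. Use polypropylene vials, because unwashed glass can add a peak at arginine's position that grows while samples wait. The basic amino acids elute early, so a shorter program with an early acetate wash could buy more runs, but only if you can test it in advance.

Degas, filter and start at a 100-fold dilution, with norleucine at about 5 µM and weighted standards from 0.5 to 20 µM. Arginine, lysine and histidine often reach tens of milligrams per liter in beer, so you may have more signal than you expect. Run your lightest and heaviest beers first to confirm the dilution. Histidine is the exception to early elution, as it comes out in the acetate gradient, so keep the full program if you need it.

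Spike at roughly the native concentration and run each spike next to its beer. Accept external calibration where recovery is 85 to 115%. Otherwise, dilute further if signal allows, or add two more spike levels within the linear range.

The main trap is coelution, which neither good recovery nor standard addition will reveal. Arginine sits near the void with ethanol and other poorly retained material, so make one blank ethanol at the diluted beer concentration. Make the other water, put into its vial along with the samples and injected last, to check for vial background. Sugars can also crowd other peaks, including norleucine. If you can get a trial run and it looks crowded, use cation-exchange cleanup, spiking before extraction. Freeze spare aliquots so doubtful results can be confirmed by LC-MS or derivatization HPLC.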